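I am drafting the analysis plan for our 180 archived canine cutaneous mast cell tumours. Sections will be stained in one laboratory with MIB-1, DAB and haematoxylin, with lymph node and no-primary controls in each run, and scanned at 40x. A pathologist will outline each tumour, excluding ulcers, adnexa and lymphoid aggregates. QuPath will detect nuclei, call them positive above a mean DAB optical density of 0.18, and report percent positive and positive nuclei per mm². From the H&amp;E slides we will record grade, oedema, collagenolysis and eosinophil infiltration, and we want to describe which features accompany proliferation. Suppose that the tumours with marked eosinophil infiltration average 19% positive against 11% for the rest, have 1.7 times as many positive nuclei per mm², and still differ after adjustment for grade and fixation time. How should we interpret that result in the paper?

The two measures agree in a useful way. Nineteen percent is about 1.7 times eleven, matching the ratio per mm², so total nuclear density should be similar in the two groups. That argues against oedema, collagenolysis or tighter packing as the explanation. Unstained eosinophils would also lower the percentage by enlarging the denominator. Your outlines remove the obvious sources of other dividing cells, and the adjustment makes grade and fixation unlikely to account for the whole difference.

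Both measures share a numerator, however, and QuPath will count any nucleus with enough brown over it. Eosinophil granules contain a peroxidase that can survive fixation and incomplete blocking, and it deposits DAB without any antibody. Those granules crowd around a small, lobed nucleus, so their signal could easily fall inside the detected outline and exceed 0.18. Mature eosinophils do not divide, yet they could then raise both measures in exactly the tumours you scored as eosinophil rich. Miscalling roughly eight cells in every hundred would produce the entire gap, and it would survive your adjustments.

The controls do not yet exclude this. The lymph node shows that the stain worked, while a no-primary section only tests for eosinophil peroxidase if it contains plenty of eosinophils, which your plan does not ensure. Routine blocking and heat retrieval may well remove the activity, so I am unsure whether the artefact will occur. I am confident that these numbers alone cannot distinguish it from proliferation.

I would therefore interpret the result as an excess of DAB-positive nuclei, and make any claim about tumour proliferation conditional on two checks. Run no-primary sections from several of the most eosinophil-rich tumours through the same staining and QuPath settings, and have the pathologist identify a sample of the positive detections in both groups. If the controls are clean and the excess lies in mast cell nuclei, you can report that eosinophil infiltration accompanies higher proliferation, without implying cause. Otherwise, the comparison should be reported only after recounting with eosinophils excluded.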